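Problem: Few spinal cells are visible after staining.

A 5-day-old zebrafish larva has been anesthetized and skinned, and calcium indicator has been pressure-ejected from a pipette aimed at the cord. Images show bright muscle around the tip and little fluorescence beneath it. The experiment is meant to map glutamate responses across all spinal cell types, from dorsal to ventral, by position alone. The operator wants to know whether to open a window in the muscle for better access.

Open the window. Muscle needs to stay intact when the aim is selective motor neuron loading, because AM dye applied there is thought to enter through motor axons, and exposing the cord could label other cells. This experiment needs those other cells, so direct loading is appropriate.

Under anesthesia, remove the muscle over one or two segments. Check that the pipette is clear, advance it just into the cord and eject AM dye at low pressure. Allow about an hour, wash, and confirm that both dorsal and ventral somata are labeled.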